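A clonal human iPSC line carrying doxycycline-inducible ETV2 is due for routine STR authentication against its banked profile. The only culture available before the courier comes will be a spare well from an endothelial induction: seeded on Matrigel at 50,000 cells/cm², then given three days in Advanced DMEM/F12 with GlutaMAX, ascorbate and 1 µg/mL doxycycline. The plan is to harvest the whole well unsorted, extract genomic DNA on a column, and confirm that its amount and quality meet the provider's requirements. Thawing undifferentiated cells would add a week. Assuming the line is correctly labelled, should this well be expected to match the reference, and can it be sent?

An STR profile reads repeat lengths in genomic DNA, and three days of ETV2 induction changes which genes the cells express. Endothelial differentiation involves no programmed rearrangement of the genome, so converted cells and any that failed to convert should carry the same alleles. Harvesting them unsorted simply pools one genotype.

If the report comes back as a match, could anything other than the right line have produced it? I would need another source of human DNA with that profile, and the well offers none. There are no feeders or supporting cells, and the medium and supplements are not meaningful sources of genomic DNA. Matrigel comes from mouse tumour, and any residual mouse DNA should not yield a profile with human STR primers. The parental line or a sibling clone would also match, but that limit applies equally to undifferentiated cells, and routine authentication makes no claim about the transgene.

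Suppose instead that I get a mismatch. Could I blame the induction? Doxycycline at this dose is not expected to alter repeat lengths. Differential survival might favour some cells, but the line is clonal, and three days leaves little room for a rare variant to take over. Even then, I would expect a change at an isolated locus, well short of the differences across many loci that indicate another donor. A real mismatch or mixed profile would therefore point to mislabelling or contamination, which is what the test is meant to catch.

A blank or partial profile could come from too little DNA or from degradation. The well size isn't given, but even a 24-well format starts with roughly 95,000 cells, or over half a microgram of DNA before losses, while amplification needs only nanograms. The provider may ask for more, and the planned check of amount and quality already covers that.

Thawing would cost a week to obtain the same genotype. This well should match the banked reference, and I would extract it and send it as planned.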